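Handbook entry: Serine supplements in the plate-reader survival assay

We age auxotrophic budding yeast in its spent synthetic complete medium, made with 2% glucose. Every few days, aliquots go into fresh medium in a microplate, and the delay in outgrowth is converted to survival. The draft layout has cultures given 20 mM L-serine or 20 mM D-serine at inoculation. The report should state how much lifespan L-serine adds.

Subtracting one arm from the other would understate the benefit, because D-serine itself extends lifespan. Expect no effect at 5 mM, but survival between untreated and L-serine cultures at 10–30 mM.

1. Add untreated cultures. They are the essential baseline, whatever instrument reads survival.
2. Run both isomers at 5, 10, 20 and 30 mM, because inactivity at one dose does not carry over to another.
3. Report three differences in mean lifespan per dose, with confidence intervals. L minus untreated is the total benefit, D minus untreated is the control's activity, and L minus D is the stereospecific advantage.
4. Check pH and growth rescue of a serine-requiring mutant only to explore mechanism. D-serine extends life without replacing the nutrient or, at 10 mM, altering pH.
5. Test pathway mutants at each dose against their own untreated cultures, because high doses can hide a dependence.

The evidence covers one strain and medium, so repeat the series if either changes. Include an osmolarity-matched culture to assess osmotic effects.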